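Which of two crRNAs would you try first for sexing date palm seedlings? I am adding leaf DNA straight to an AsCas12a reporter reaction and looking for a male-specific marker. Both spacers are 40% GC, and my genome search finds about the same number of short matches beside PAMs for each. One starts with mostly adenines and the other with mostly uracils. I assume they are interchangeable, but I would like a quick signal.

Try the adenine-rich one. Unrelated DNA can slow guides by severalfold different amounts even when their PAM-plus-seed decoys are equally frequent, so your search cannot settle this. Inspect the guide's first eight spacer bases. Seeds with roughly five or more purines and little GC tend to be delayed least, while pyrimidine-rich ones, especially those full of uracil, are delayed most.

The trend is unconfirmed in palm DNA and with scarce targets. Run both on target mixed into female leaf DNA at working levels, subtract no-target controls, and keep whichever reaches half-plateau sooner.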